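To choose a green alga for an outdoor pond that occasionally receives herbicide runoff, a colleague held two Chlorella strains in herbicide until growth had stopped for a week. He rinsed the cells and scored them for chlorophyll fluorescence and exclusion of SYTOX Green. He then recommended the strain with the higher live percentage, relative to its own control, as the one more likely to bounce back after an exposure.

The recommendation needs a regrowth test. Pigment and a sealed membrane can outlast a cell's ability to divide, so a well-stained population may never restart. The poorer-looking strain may contain a few competent cells that repopulate every flask. Normalizing each strain to its own control also hides differences in baseline survival, so he should record absolute counts.

He should expose independent flasks of each strain at every relevant dose and duration, wash them, and return them to clean medium beside unexposed controls. After fixing a deadline that matters for the pond, he should check weekly for rising cell numbers and confirm that positives grow on subculture. For each condition, the recovery estimate is flasks regrown divided by flasks started, with a binomial interval. Those fractions should decide the recommendation.

Negative flasks should be kept longer and described as not regrown by that day. Staining and recovery may agree for this herbicide, since the mismatch depends on the treatment, but only following the flasks will tell him.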